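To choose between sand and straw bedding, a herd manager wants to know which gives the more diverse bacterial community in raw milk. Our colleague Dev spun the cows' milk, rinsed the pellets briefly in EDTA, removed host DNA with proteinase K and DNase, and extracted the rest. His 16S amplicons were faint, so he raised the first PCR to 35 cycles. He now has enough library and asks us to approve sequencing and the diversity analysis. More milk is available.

Re-extract with EDTA mixed into the milk ahead of the first spin. Each 45 mL needs 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, followed by 13,000 × g for 20 minutes at 4 °C. This keeps casein from clotting in the pellet. Dev's rinse may look chemically sufficient, but with host depletion it can leave only a quarter to a third as much 16S signal.

His extra cycles hide the shortage while damaging the answer the manager needs, because 30 or more first-step cycles skew abundances and lower diversity. After depletion, he should lyse with lysozyme and mutanolysin, then proteinase K, for 30 minutes each, bead-beat, and purify on a column. Libraries should get about 20 first-step and 10 barcoding cycles, with replicate reactions pooled if they remain faint.

Support for early EDTA is narrow, and its effect on community composition is untested. Dev can check by quantifying and sequencing replicate aliquots prepared each way, alongside blanks. Both bedding groups must then receive the same preparation.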